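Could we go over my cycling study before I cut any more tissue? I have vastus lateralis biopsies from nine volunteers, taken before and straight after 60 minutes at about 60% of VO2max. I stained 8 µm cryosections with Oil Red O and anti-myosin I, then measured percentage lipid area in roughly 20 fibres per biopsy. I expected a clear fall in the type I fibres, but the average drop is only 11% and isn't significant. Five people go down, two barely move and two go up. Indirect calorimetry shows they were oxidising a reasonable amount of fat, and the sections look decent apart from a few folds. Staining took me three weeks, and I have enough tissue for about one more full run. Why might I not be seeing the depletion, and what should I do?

My best bet is sampling noise. Twenty fibres gives you perhaps ten type I fibres, and their lipid content varies enough to hide real depletion. Before cutting anything, measure at least 50 type I fibres per biopsy across several fields, blinded and avoiding folds. Use saved images or slides that haven't deteriorated. If random sets of ten fibres from one biopsy differ as much as your pre and post means, sampling is a major problem.

Next comes staining drift over those three weeks. Plot lipid area against staining date, and check whether each person's biopsies were processed together. Also overlay your threshold masks on the images, since saturation or merged droplets can hide shrinkage.

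The fall could also be small. Calorimetry includes fat supplied by the blood, and depletion tends to be lower in untrained or recently fed people, so check training status, meals and baseline lipid.

If reanalysis points to batch effects or too few usable fibres, use your last run. Rehearse on spare muscle, mount each pre and post pair on one slide, and stain everything with one freshly filtered batch. Image within a day or two at fixed settings, and analyse one mean per fibre type per biopsy, paired by volunteer. If the drop stays small, report it with its confidence interval, as nine people may not resolve it.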